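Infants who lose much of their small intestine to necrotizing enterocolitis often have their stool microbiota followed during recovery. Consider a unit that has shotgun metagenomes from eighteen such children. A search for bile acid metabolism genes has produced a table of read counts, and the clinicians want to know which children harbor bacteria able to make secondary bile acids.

Let baiE determine the answer. Finding baiG or baiI strengthens it, although producers can lack either. Do not count votes among baiA, baiB, baiCD, baiF and baiH: all five can turn up in stool nearly devoid of secondary bile acids, probably because related enzymes match them. Before accepting a negative, confirm adequate depth and search references spanning Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Merely lowering the identity cutoff risks collecting baiE lookalikes from outside the operon. Evidence for this approach is limited, so verify some calls against fecal bile acids.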